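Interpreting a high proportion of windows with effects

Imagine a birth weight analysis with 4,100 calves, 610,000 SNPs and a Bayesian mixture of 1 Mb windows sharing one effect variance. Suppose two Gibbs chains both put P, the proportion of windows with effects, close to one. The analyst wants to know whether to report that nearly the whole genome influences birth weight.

Hold that conclusion. At roughly 150 SNPs per record, this model gives the same answer for simulated cattle traits with common causal variants in just a tenth of windows. Fitting of residual noise is the leading explanation. Agreement between chains does not exclude inflation, and window-specific variances only pin P near its start by offering another way to mute a window.

To diagnose the problem, simulate a few traits with known P on these 4,100 calves. Fit the common-variance model from 0.04 and 0.4, on the full panel and on about 50,000 evenly spaced SNPs. In an included window with m SNPs, use a SNP inclusion probability of k/m, capped at one. Take k = 2 at full density and k = 10 on the thinned panel, where it recovers P more closely than k = 2.

Accept direct estimation if the full panel returns the known P. If both panels miss, present results across several assumed values. If the thinned panel alone succeeds, the first candidate remedy is to estimate P there and fix it at full density. Compare that with fixing the true P on the simulated traits, and use it for birth weight if the results are close.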